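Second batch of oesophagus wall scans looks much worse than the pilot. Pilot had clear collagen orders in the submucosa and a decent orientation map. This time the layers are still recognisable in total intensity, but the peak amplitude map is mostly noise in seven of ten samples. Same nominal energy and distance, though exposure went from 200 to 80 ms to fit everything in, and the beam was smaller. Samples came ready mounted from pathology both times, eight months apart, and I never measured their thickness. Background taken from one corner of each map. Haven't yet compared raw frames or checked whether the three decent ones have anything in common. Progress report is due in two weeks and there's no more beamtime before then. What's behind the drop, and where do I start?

Most likely you have too few counts. The shorter exposure leaves 40% of the photons, and the smaller beam may have cost more, burying weak peaks while total intensity still shows layers. Start by comparing raw submucosa frames from the pilot, a good sample and a bad one.

- If both new samples are weak, bin 2 × 2 or 3 × 3 and fit with peak position and width fixed.
- If the seven are weaker still, suspect thinner sections or changed processing. Ask pathology now what distinguishes the three.
- If raw peaks look fine, check each background corner for tissue and choose a clean area.

If binning fails, report summed curves per layer alongside the pilot and three good maps. Next time, specify thickness and test exposure first.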